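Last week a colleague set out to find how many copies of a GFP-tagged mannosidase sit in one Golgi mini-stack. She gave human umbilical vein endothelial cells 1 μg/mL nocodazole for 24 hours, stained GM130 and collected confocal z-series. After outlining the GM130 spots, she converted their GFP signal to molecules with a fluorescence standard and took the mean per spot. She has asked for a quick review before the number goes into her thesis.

The denominator needs changing, because one spot can hold two mini-stacks. In these cells, expect about half the spots to be stable pairs, making her mean roughly 1.5 times too high if stacks carry equal amounts. A median could land in either population or between them.

She should keep touching pairs as single GM130 objects and measure each long axis, L, after deconvolution. Each object then counts as n = max(1, round(L/l)) stacks, where l is the single-stack length. She can start with 0.6 μm, although her own electron microscopy value would be better. For each cell, she should divide total molecules by total n over the same objects, and report the fraction scored as pairs.

Pairs should be about twice as bright as singles, and the corrected value should match a singles-only estimate. If they disagree, she should report the classes separately. Findings on pairing differ between labs, so she should also vary l and the threshold, and confirm some pairs by super-resolution or electron microscopy.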